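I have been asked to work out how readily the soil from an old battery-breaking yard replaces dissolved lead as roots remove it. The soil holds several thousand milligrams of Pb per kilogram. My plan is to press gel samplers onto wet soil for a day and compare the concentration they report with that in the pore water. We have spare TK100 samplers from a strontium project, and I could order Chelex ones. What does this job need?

Using the spares is tempting, but the resin could decide my answer. In heavily contaminated soil, TK100 DGT samplers read about three to ten times more Pb than Chelex. That can turn a resupply ratio near 0.2 into 0.7 or more, making a sluggish supply look strong. TK100 probably acidifies the adjacent soil and frees sorbed Pb, although method or run differences may contribute.

Chelex is therefore my best starting point, even though it isn't proven to give the true value. I'll rewet sieved soil to full water holding capacity, incubate it for 24 hours and deploy triplicates for another 24, all at 24 °C. After elution and recovery correction, I'll divide the DGT concentration by the pore water concentration.

Before interpreting any TK100 Pb as resupply, or blaming that resin for a gap, I would need to run both types in a stirred, pH-buffered Pb standard, correct any calibration error, and pair them in soil with pH measured at each face. I'll order Chelex and save the spares for Sr and combined Sr and Pb isotope work.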